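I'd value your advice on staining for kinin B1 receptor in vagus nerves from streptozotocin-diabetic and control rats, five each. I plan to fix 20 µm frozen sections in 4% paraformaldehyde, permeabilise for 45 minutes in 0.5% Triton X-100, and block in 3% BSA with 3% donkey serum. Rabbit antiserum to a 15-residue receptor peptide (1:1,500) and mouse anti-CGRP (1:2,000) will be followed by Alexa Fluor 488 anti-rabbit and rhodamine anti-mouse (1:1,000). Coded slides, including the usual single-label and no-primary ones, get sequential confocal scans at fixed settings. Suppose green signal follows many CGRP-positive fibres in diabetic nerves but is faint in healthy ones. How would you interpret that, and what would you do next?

Your diabetic nerves will have experienced sustained hyperglycaemia and oxidative stress, which induce the normally scarce B1 receptor. Dissection injury can induce it too, but making new receptor takes hours. Promptly frozen or fixed nerves should therefore preserve the state they had in the animal.

Once on the slide, the antibodies encounter plenty of potential sticking sites. However, secondary binding or diabetic autofluorescence strong enough to explain your pattern would appear on the diabetic no-primary slides, and bleed-through would appear on the single-label ones. General stickiness of rabbit serum should also light up healthy fibres, so their faintness at 1:1,500 argues against it. What remains is an antibody in the serum recognising another protein that rises with diabetes. Your controls can't exclude that, although it is less likely than induction of a receptor known to respond to this stress.

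The receptor's exact address is less certain. Many CGRP axons are under a micrometre wide and wrapped closely by Schwann cells, so even single confocal planes can merge the two. That limits a claim about the axonal membrane, but leaves the association with those fibres intact.

With clean controls, I'd read this as diabetes increasing B1 receptor immunoreactivity in or immediately around CGRP-positive, presumably sensory, vagal fibres, most likely through real receptor induction. Quantify green intensity within CGRP masks and the fraction of positive fibres for each rat, using single optical planes. Next, run matched pre-immune serum on diabetic sections and confirm specificity on receptor-expressing versus receptor-negative cells or suitable knockout tissue, since peptide preabsorption only shows that the antibody binds its peptide. Bdkrb1 in situ hybridisation with CGRP labelling in the nodose and jugular ganglia would independently establish a neuronal source. For function, test whether a B1 agonist increases vagal afferent firing in diabetic rats and whether an antagonist blocks it.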